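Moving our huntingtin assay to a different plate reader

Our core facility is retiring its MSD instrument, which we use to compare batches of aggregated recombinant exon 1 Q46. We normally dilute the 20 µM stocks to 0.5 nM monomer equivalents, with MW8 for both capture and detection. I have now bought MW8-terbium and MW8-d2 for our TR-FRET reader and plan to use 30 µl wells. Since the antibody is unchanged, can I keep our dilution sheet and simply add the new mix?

Best answer: You need about a thousand times more protein in the well. Sensitivity here depends mostly on format. The washed MSD sandwich detects tens of picomolar, whereas MW8/MW8 TR-FRET starts near 40 nM and spans about two log units. At 0.5 nM, expect every batch to look like buffer. The likely reason is that FRET needs two antibodies bound close together and is read with unbound label still present.

Aim for 500 nM final. Dilute your stocks twentyfold in buffer with albumin and Tween-20, and add 15 µl to 15 µl antibody mix. The recipe is 1 ng donor and 10 ng acceptor per 6 µl, so use 5 ng and 50 ng. After an hour at room temperature, read at 665 and 615 nm.

Support for that window is limited, so check it with twofold dilutions from a few micromolar to about 20 nM. Take the concentration giving the blank mean plus three standard deviations as your limit, and work high in the proportional region. Suspect antigen excess if diluting increases the signal.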